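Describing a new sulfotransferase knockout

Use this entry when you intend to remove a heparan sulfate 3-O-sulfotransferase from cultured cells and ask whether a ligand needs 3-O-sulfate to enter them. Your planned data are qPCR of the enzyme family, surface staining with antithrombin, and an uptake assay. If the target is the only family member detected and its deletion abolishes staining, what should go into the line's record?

1. Record "antithrombin-binding sites lost." In HCT-116 cells, HS3ST1 deletion meets both criteria yet preserves most measured 3-O-sulfated heparan sulfate. How far this extends to other knockouts is an open question, and if yours is alike, "3-O-sulfate absent" would be false.
2. Before making a wider claim, submit parent cells, knockout cells and a medium-only blank for liquid chromatography-tandem mass spectrometry. This detects structures that staining overlooks.
3. Request a recovery standard during purification, because sample loss can mimic depletion.
4. Request heparinase I and II digestion, 2-aminoacridone labeling, and carbon-13-labeled standards for disaccharides and several 3-O-sulfated tetrasaccharides. The result covers only that panel.
5. Inspect the blank, because signal there need not come from cells. If it is positive, identify the source and repeat, trying washed or serum-free cells first.
6. With a clean blank and good recovery, list which structures fell. Write "panel depleted" only if all are confined to the parent.
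7. Until then, describe any surviving uptake, partial or complete, as persisting without the deleted enzyme's products.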